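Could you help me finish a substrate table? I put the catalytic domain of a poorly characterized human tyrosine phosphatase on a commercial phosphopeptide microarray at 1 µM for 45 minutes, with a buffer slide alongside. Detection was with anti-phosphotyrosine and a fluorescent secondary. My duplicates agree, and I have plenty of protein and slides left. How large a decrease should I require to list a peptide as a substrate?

No cutoff is sufficient, because enzyme stuck to a spot can exclude your antibody without removing phosphate.

Use your spare slides for 1 µM catalytic mutant, and follow up any overlap, which may reflect substrate trapping. Probe another treated slide for the phosphatase. Strip an enzyme and buffer pair (6 M then 3 M urea, 20 minutes each, then water) before staining, and read recovery as masking.

Above all, confirm by HPLC that your strongest hits form product in solution, including a known substrate and a random non-hit. For now, tabulate them as candidates with reduced staining.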